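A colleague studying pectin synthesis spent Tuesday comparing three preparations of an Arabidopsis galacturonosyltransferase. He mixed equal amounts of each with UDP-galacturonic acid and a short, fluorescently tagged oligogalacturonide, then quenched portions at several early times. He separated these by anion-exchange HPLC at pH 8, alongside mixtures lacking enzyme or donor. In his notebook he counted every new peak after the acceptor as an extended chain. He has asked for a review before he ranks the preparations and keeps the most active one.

His reading is sound. The question to ask of such an assay is whether each added residue moves the product in the same direction. That fails for polymerases that alternate neutral galactose with charged glycerol-phosphate. The first shortens retention and the second lengthens it, so a short acceptor can gain five or more repeats and hardly move. Those extensions should be scored by high-percentage polyacrylamide electrophoresis.

Here the only residue being added is galacturonic acid, whose carboxyl group is negatively charged at pH 8. No neutral residue comes between the charged ones, and short products should form a series of progressively later peaks. He can finish the analysis with the data he has.

1. Locate the unreacted acceptor in the no-enzyme trace, and check that its retention is steady across the control injections.
2. Overlay each reaction on both controls. Exclude impurity peaks that also appear without enzyme or without donor.
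3. Integrate the acceptor and all new later peaks, applying the same baseline rules throughout and staying within the detector's linear range.
4. Calculate the fraction extended as summed product area divided by the combined area of products and acceptor. Each chain carries one tag, so this approximates the fraction of acceptor molecules used.
5. Multiply that fraction by the starting acceptor concentration, and plot the result against time.
6. Fit the early, linear portion and divide the slope by the protein concentration. This gives the rate of acceptor use per amount of protein.
7. Rank the preparations by that rate, repeating any pair that is too close to distinguish.

A preparation that leaves the acceptor unchanged and gives no later peaks can be reported as having no detectable activity under these conditions. He needs no additional separation method and can keep the preparation that ranks highest.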